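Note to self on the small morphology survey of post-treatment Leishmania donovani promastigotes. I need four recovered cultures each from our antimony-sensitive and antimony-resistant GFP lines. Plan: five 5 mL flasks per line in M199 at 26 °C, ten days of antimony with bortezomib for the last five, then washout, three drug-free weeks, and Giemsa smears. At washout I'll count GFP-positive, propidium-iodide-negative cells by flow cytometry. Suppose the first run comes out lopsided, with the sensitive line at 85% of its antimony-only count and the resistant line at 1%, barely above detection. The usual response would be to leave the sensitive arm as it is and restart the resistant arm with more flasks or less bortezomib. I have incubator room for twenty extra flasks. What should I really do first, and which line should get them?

The goal is four cultures that regrow, and the washout count measures something else: cells that still fluoresce and exclude dye. Each percentage also has its own denominator. Antimony alone should deplete the sensitive line, so 85% could represent very few cells, while 1% of a thriving resistant culture could be plenty. Even a count near detection, assuming a limit of 1,000 per mL, means about 5,000 cells per flask, enough to repopulate it within three weeks if a modest fraction can divide.

Could bortezomib be hiding resistant survivors by dimming their GFP? That is possible under stress, but inhibiting the proteasome should, if anything, preserve the protein. GFP is long-lived anyway, so the more relevant error is counting cells that remain green and intact but will never divide. Exhaustion of the medium could hurt the denser resistant cultures, although their antimony-only controls largely share that problem.

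Antimony, however, does more than set the background. By arresting the sensitive line, it could reduce protein turnover and division, and with them the immediate killing by bortezomib, while the growing resistant line takes the full effect. The 85% could therefore describe protected survivors or cells already irreversibly damaged by ten days of antimony. The count cannot distinguish these, so the apparently safe arm might be the one that fails. Lowering bortezomib for only one line would also confound the morphology comparison.

Neither line should get the extra flasks yet. First wash out all ten as planned and follow absolute motile cell counts twice weekly, looking for a sustained increase. Give the spare flasks, at unchanged doses, to whichever line has fewer than four expanding cultures by the end of recovery. Confidence is high that these percentages cannot justify the allocation, but which line will fall short remains open.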